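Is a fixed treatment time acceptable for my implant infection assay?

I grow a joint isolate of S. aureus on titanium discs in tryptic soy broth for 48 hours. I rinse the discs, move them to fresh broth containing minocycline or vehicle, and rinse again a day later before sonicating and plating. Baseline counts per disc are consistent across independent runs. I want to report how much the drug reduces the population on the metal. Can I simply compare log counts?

Yes, keep your 48-hour schedule and compare log counts per disc.

A fixed time needs a closer look when the target is free-floating S. aureus in shaken synovial fluid. Those cultures pass from microscopic aggregates at around 6 hours to visible clumps at around 9, so you would dose by size and test both. Reports on that timing are inconsistent, and you would need to confirm it in your own setup. Your bacteria are attached to titanium, and you rinse away the floating cells, so that timing does not apply.

For each run, subtract the mean log10 CFU of treated discs from that of vehicle discs. Average those differences across independent runs and give a confidence interval, treating discs within a run as technical replicates. Also compare treated discs with the baseline discs, which distinguishes a fall in numbers from prevented growth. State your detection limit and how you handled plates without colonies, then report the result as activity against 48-hour biofilm on titanium.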